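I could easily have blamed a bad enzyme. In chromosome contact mapping, MboI cuts DNA poorly in thick sections of fixed liver, yet works in sections about 10 µm thick. Possibly it struggles to diffuse through crosslinked tissue.

My fish vaccine reading has a similar twist. Young kingfish briefly bathed in Photobacterium often survive high doses, but a small tail cut makes mortality follow dose. Intact skin probably excludes the bacteria. In both cases, apparent resistance may be a failure to arrive.

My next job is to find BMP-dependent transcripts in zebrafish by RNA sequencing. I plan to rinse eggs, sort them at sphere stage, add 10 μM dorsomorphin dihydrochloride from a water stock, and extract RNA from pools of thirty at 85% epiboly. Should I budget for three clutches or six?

My agent also has a covering to cross, and whatever is stopped there cannot act. The drug corresponds to the enzyme or bacterium, and the chorion to the tissue or skin. Weak inhibition would shrink my fold changes, and I could call real targets BMP-independent with either budget.

This salt reportedly works much less well with chorions on, probably through poor access, though the observation is unquantified. I will dechorionate both groups at 3 hours in 0.5 mg/mL pronase, wash three times, and dose at sphere on thin agarose. Once spare siblings show elongation at early somite stages, I will choose the clutch number from that pilot's variability.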